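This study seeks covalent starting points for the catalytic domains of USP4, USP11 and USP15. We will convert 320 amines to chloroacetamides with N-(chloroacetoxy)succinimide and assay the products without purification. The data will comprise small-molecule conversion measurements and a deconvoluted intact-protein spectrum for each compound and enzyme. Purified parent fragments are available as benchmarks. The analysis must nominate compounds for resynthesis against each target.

Before committing any library, we will establish whether each enzyme keeps its MS signal in hydroxylamine. Quenching everything would remove excess ester but could leave a target unreadable, even if its nearest homologue is unaffected.

**Qualification.** Each domain will undergo the complete assay with DMSO, hydroxylamine only, a quenched amine-free reaction and its unquenched counterpart. We will compare absolute intensities, masses and adducts. Domains retaining signal will receive quenched material. Those losing signal will receive unquenched material if that blank is predominantly unmodified, judged from chloroacetylation peaks about 76 Da apart. A domain failing both criteria will require reduced ester or purified compounds.

**Data collection.** Reactions will contain 20 µL of 10 mM amine plus 20 µL of ester (two equivalents) and diisopropylethylamine (three equivalents), all in DMSO. Conversion will be read by LC-MS at one hour. Where permitted, separate aliquots will be quenched immediately before dosing, at the qualified concentration. Products at a nominal 50 µM will stand with 0.5–1 µM enzyme for 24 hours at 4 °C in 25 mM HEPES pH 7.5 and 50 mM NaCl before measurement.

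**Background.** Every plate will carry DMSO-only and reagent-only wells. Unquenched ester cannot exceed 50 µM × (2 − fractional conversion), but its effect will be judged from these controls. Wells without adequate protein signal will be reported as unreadable.

**Hit definition.** The expected single adduct must exceed that of the purified parent at matched concentration. Multiple labelling will disqualify a compound. Rankings will be specific to each enzyme and quench condition, and differences across conditions will support no selectivity claim.

**Confirmation and limits.** Nominees will be retested after purification and profiled competitively in lysate, since reactivity or lipophilicity alone can increase labelling. Neither a universally safe hydroxylamine level nor a substitute quencher is established, so any new buffer or construct will be qualified afresh.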